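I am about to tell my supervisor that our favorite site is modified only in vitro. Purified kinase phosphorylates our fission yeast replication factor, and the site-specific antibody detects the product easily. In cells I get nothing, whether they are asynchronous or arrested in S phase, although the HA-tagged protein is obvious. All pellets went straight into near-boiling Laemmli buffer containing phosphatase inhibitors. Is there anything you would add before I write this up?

Add an extraction comparison, because every cellular negative you have shares one preparation. A phospho epitope can become undetectable after hot SDS lysis, inhibitors notwithstanding, while the HA signal looks normal. Your kinase reaction shows only that the antibody works.

Divide an arrested culture into two snap-frozen pellets. Process the first your usual way. Disrupt the second with glass beads in chilled Triton buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors, or in 8 M urea if you need denaturation. Mix that lysate with sample buffer and keep one portion unheated. This is the lane that matters most. Heat another portion to 95°C for five minutes.

Run about 50 µg of each side by side, and divide the phospho signal by the HA signal. A band unique to bead lysis means your negative depended on preparation, provided it disappears in a viable alanine mutant. The heated portion tells you whether heating alone is enough to lose it.

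This behavior is documented only narrowly. Keep your current lysis if it performs equally well.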